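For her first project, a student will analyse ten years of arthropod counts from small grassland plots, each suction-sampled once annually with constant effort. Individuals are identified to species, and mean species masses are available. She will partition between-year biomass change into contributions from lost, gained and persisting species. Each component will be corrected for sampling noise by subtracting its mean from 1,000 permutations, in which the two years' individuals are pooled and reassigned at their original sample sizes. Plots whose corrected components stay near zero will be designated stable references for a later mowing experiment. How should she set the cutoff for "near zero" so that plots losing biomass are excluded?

Before choosing a cutoff, we need to see what a declining plot would score. Suppose we catch 200 individuals one year and 100 the next, with the same species proportions. Biomass has halved. We pool the 300 individuals and deal them back into groups of 200 and 100, and every permutation also loses about half its biomass. The smaller sample misses rare species in the permutations just as it does in the observations. When we subtract the permutation means, all three components land near zero.

We can make this exact for their sum. With counts N1 and N2, the expected permuted change is (N2 − N1) times the pooled mean individual mass. Subtracting this from the observed change leaves 2N1N2/(N1 + N2) times the change in mean individual mass. The corrected total therefore vanishes whenever average body mass is unchanged, however far abundance falls.

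That might be acceptable if differences in catch reflected unequal effort, but effort is constant, so the counts carry the very signal we need. Weather and patchiness add noise to a single annual sample, yet that does not justify removing the whole abundance difference. More permutations would only estimate the same expectation more precisely, and a tighter cutoff would still admit our halved plot.

No cutoff on these corrected components can exclude plots losing biomass, and using one risks designating steadily declining plots as stable references. She should instead select on the ten-year trend in uncorrected total biomass, calculated from counts and species masses. We would fix the largest tolerable decline in advance, based on the mowing effect she hopes to detect, and accept a plot only if its trend interval rules out a loss that large. A merely nonsignificant slope would let noisy plots through. The corrected partition can remain as a description of compositional change.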